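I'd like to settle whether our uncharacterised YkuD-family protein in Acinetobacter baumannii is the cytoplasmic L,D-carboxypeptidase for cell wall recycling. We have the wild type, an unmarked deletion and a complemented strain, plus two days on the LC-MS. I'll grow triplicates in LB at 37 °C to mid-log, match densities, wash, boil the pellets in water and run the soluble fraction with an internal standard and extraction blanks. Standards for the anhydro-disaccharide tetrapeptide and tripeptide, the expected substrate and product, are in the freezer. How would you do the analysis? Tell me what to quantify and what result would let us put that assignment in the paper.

Boiling water stops enzymes and releases small polar metabolites, but it also extracts the periplasm, so a muropeptide in the supernatant is not necessarily cytoplasmic. Heat can degrade some nucleotide precursors, and washing can cause leakage, though identical handling should preserve large differences between strains. Washing removes most LB peptides, blanks reveal background, and complementation addresses secondary mutations.

The standards have a less obvious effect, in that they narrow the search to two compounds that the cell need not accumulate. Once imported, anhydro-disaccharide tetrapeptide is attacked by NagZ, which removes GlcNAc, and AmpD, which releases the peptide. Neither needs the carboxypeptidase to act first. Mpl can then attach the untrimmed tetrapeptide to UDP-MurNAc, giving a precursor that MurF cannot complete. A deletion of the true enzyme could thus leave both chosen compounds almost unchanged, while material piles up downstream.

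The two days should consequently go on full-scan acquisition with fragmentation, in both polarities, under conditions that retain very polar compounds. Quantify free tetrapeptide and tripeptide, their anhydro-MurNAc and anhydro-disaccharide forms, and UDP-MurNAc tripeptide, tetrapeptide and pentapeptide. Normalise to internal standard and biomass, and report fold changes for each compound, since those without standards cannot be given absolute concentrations. The persuasive pattern is a rise in free or UDP-linked tetrapeptide in the deletion, reversed by complementation. Tripeptide species need not fall, because new synthesis also supplies the UDP-linked form.

That pattern would support a role in tetrapeptide recycling. It would not prove catalysis, because YkuD proteins include periplasmic transpeptidases, whose loss could alter the fragments arriving from the wall.

Run the broadened analysis, then, and make the assignment conditional on one further test: incubate purified protein and its catalytic cysteine mutant with the tetrapeptide standard, adding free tetrapeptide if that is what accumulates. Cysteine-dependent tripeptide formation, together with the complemented accumulation and a sequence lacking export signals, would justify the name. Without conversion, report only that the gene is required for normal tetrapeptide recycling.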